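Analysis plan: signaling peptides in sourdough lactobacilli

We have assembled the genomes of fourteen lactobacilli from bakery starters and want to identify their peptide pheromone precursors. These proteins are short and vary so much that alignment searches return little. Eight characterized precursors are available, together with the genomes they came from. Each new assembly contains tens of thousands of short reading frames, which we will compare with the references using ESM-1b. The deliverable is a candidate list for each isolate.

A mean-pooled embedding has both a length and a direction, and cosine similarity uses only the direction. Across a whole genome, cosine can miss a true relative with every query, possibly because length helps separate it from unrelated ORFs. That explanation is untested. We will therefore start with Manhattan distance on unnormalized vectors.

1. We will extract all ORFs of 30–150 residues in six frames, since gene callers can overlook small genes.
2. We will embed the ORFs and full-length precursors with ESM-1b and average over residues. No scaling will follow, because Euclidean distance between unit-length vectors reproduces the cosine ranking.
3. For each precursor q and ORF x, we will calculate d = Σ|qᵢ − xᵢ| and sort from smallest to largest. Unnormalized Euclidean distance is the alternative.
4. We will search the complete reference genomes, excluding self-matches, and require known precursors to retrieve one another within the top five. A few hundred decoys would be too easy a test. The supporting evidence is limited to microcins and other labs' findings are mixed, so this control will make the final choice of metric. Standardization or another metric must do at least as well to be adopted.
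5. We will plot each query's 50 smallest distances and favor ORFs that place first or second for several queries, with a gap before the rest.
6. We will inspect candidates for the leader features of our references and for nearby export genes, expecting some false positives. Microcin composition thresholds will not be assumed to apply to pheromones.

An isolate will be reported as "not detected" only after the identical pipeline passes step 4. We will also search independently for the conserved exporter, since its presence would suggest an overlooked peptide. Any empty cosine search will be repeated before interpretation, and candidates will remain predictions until tested.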